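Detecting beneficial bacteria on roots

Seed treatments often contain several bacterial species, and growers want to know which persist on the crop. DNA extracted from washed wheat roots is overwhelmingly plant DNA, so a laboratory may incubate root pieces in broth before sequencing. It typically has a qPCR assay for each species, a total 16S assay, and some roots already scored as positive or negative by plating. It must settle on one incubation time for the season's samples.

The time should come from the individual targets' curves in roots known to carry them. Total 16S mainly follows the most abundant organisms, and its plateau can arrive while a minor species is still multiplying. Published growth requirements are also an uncertain guide, since an organism that needs supplements alone may grow among tissue and other bacteria. Test every target before dropping any.

Incubate positive and negative roots individually. Remove an aliquot at the start and at regular intervals, continuing well beyond the total plateau. Run every species assay and the 16S assay with equal DNA input, so that copy number reflects each target's share of the DNA to be sequenced.

For each species, plot positive and negative roots separately. If few plants carry a target, the pooled median follows the negatives and can fall while the target rises. Select the time when the targets are jointly highest and clearly above the negatives, then confirm it on fresh samples.

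A target that never rises needs another approach. For those that do, the enriched signal indicates presence but cannot measure original abundance.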